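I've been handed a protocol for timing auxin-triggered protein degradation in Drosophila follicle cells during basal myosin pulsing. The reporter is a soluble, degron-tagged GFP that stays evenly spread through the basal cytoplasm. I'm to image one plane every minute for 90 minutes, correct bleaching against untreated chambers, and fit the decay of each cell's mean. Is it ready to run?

One mean for an entire pulsing cell gives me pause, since merging regions can bury a change in one of them. Myosin phosphatase suffers exactly that here. It shifts toward the myosin patch, the surroundings lose what the patch gains, and it takes a small region, compared with the whole cell, to reveal the oscillation.

But that requires regions that behave differently. This reporter stays uniform, so as it is destroyed, every part of the plane dims by the same proportion. Nothing is there to offset the fall, and a small square would give the same curve with more noise. I'll run the protocol as written and fit the whole-cell means.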